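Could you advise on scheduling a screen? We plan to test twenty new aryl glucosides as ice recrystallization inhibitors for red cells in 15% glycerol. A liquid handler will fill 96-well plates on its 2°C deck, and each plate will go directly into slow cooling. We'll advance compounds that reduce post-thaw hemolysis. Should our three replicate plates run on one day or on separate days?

Whichever days you choose, every candidate gets a single kind of exposure, short and chilled. Where protection depends on what happens before freezing, one unsuitable exposure can make a good agent look damaging. The reason is unsettled, though slow passage into cells might contribute. Your cold deck could thus produce reproducible false rejections, which replication would never reveal.

I suspect this because of a relative of your compounds. β-PMP-Glc at 110 mM improves slowly frozen red cells after 5–10 minutes at room temperature, but leaves them 10–20 points worse off than glycerol alone when kept on ice or frozen at once. Whether new analogues in plates behave similarly needs checking.

Spend the first runs comparing 0, 5, 10 and 30 minutes at both room and deck temperature, with glycerol controls for each and β-PMP-Glc as a reference. Start the candidates at ten warm minutes, and establish each one's window before discarding it. Include higher and lower concentrations, since half of a helpful dose can be harmful. Then replicate on separate days, timing the dispensing so that wells being compared receive equal exposure.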